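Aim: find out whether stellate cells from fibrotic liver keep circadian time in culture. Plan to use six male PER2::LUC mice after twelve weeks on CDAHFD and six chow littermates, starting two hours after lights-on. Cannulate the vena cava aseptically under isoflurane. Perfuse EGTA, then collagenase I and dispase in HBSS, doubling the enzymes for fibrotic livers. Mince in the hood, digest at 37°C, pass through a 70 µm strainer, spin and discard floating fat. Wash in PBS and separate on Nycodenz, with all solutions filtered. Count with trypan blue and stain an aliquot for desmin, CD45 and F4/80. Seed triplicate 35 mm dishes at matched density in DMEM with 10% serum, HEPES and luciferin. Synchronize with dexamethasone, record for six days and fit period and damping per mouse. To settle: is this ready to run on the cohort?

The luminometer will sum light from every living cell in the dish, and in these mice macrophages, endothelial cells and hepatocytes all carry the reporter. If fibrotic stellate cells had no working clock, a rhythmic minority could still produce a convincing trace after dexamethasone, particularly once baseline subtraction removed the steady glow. Your desmin, CD45 and F4/80 stains should flag a substantially mixed preparation. But could anything besides mouse cells come out of these livers? Portal blood arrives straight from the gut, and any live bacteria lodged in a diseased liver would get six days in warm medium with no listed antibiotics.

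Whether that really happens cannot be worked out from the protocol. Limited experimental evidence with this diet indicates that CDAHFD preparations can be contaminated time after time under technique that keeps chow preparations clean. Gut bacteria already in the tissue are the probable source, although that is unproven.

None of your safeguards would warn you in time. Filtering and aseptic cannulation do nothing about organisms inside the liver. Trypan blue reports membrane damage, and the antibodies identify mouse cells, so a small bacterial load would pass both. Chow dishes could oscillate well while overgrown fibrotic dishes faded, which you might even read as faster damping caused by fibrosis.

I would make one change before running the cohort. Add 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin to everything after the EGTA perfusion, including enzymes, washes, Nycodenz and recording medium. Give the chow preparations exactly the same, so that antibiotic exposure is not confounded with diet.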